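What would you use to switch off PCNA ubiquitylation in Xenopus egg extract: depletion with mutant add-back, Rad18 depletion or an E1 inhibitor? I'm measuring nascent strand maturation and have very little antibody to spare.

I'd deplete PCNA and add back K164R, using p21 PIP-box peptide beads so that it costs you no antibody. That tests the lysine directly and gives you a matched wild type rescue.

Saturate streptavidin beads with biotinylated peptide and wash thoroughly, since any that leaches will inhibit replication. Start with three rounds of 30 minutes at 4°C, using about one volume of packed beads to five of extract, alongside a mock depletion with a non-binding peptide. PCNA is present at several micromolar and a little supports replication, so blot against a dilution series and aim for under 1 to 2% remaining. If you use HSS and NPE, deplete both.

Titrate untagged wild type and K164R up to the endogenous level. Wild type must restore both synthesis and maturation before the mutant means anything. If it doesn't, check for loss of Polδ, FEN1 and ligase 1. Confirm that chromatin PCNA is no longer ubiquitylated, using aphidicolin or UV-treated template as a positive control.

For maturation, pulse with radiolabelled dATP for about two minutes, chase with excess cold dATP, and run samples from 0 to 30 minutes on alkaline gels. Compare size distributions normalised within each lane, so that reduced synthesis isn't mistaken for slow ligation.

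If depletion cripples the extract, add K164R to undepleted extract at roughly five to ten times the endogenous level, with equal wild type as the control. This also makes a quick pilot, although suppression can be incomplete.

Rad18 depletion is the better way to separate ubiquitylation from SUMOylation, since K164R removes both. It uses up antibody and needs a recombinant Rad6 and Rad18 rescue, so save it for one small confirmatory experiment once you have a phenotype. In fission yeast, K164R may also impair PCNA itself. Evidence is mixed and may not extend to frog, so check that Rad18 depletion gives the same defect before crediting ubiquitylation.

I'd skip the E1 inhibitor, because it also blocks CMG unloading and Cdt1 destruction, making changes in nascent strands hard to attribute to PCNA.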